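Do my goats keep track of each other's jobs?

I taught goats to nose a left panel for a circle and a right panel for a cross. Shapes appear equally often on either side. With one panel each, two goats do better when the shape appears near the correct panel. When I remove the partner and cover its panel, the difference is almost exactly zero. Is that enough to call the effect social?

Not yet. A goat that noses the remaining panel every time scores 50% wherever the shape appears, guaranteeing your zero.

Count each goat's responses to its own shape and to the other shape separately. If both rates approach 100%, teach go/no-go with central shapes, rewarding correct presses and progressively longer waits. Once the goats withhold selectively, repeat both conditions. An effect in lone goats would show that no partner is required. Evidence from other species is sparse and mixed, so use that retest to see whether it happens in yours.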